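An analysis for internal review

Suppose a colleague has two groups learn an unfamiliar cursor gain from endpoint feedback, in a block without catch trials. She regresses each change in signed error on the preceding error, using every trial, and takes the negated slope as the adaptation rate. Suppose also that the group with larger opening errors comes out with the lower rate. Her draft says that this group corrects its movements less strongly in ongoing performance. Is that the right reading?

The draft's conclusion does not yet follow. Her equation, e[t+1] − e[t] = b0 + b1·e[t] with rate −b1, is appropriate, but the trials she feeds it span two phases. People meeting a new gain show a lower rate at first than they do later. This probably reflects learning of the mapping, although a shift in strategy may contribute.

Whatever the cause, her rate approximates one minus the lag-one autocorrelation, and errors that fade gradually from one side reduce it. The groups' different starts could therefore produce her result even if their settled behaviour were identical.

The main revision is to remove that opening phase. For each participant, she should start with the final 10 errors and obtain a robust mean with a 95% confidence interval. She should enlarge this set backwards, trial by trial, through the entire block, and retain the version whose interval is narrowest. The rate should then be refitted there, for instance by robust regression. A conservative preset cutoff would also serve if learning clearly ends before it.

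Next, she should present three estimates side by side, from the full block, the selected window and a fixed late block. The window keeps rates consistent across starting errors in a simulated learner, but its advantage has not been shown in people and cannot be assumed under fatigue or drift. If the late estimates differ, or errors never level out, more trials are the first thing to try.

The word "corrects" needs its own check. She should repeatedly scramble the order of the late errors and recalculate the rate. Independent noise yields values near one, and a rate inside the scrambled range offers no evidence of correction.

Early trials would be the right material for asking how quickly the gain is acquired. Because her claim concerns ongoing performance, she should withhold it for now and report a difference in adaptation rate only if it survives in both late analyses.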